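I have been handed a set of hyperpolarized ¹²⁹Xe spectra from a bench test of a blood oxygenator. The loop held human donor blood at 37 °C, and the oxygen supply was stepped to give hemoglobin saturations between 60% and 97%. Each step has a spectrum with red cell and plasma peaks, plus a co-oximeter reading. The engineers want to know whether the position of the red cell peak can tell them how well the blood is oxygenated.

I should use the established human calibration, in which the red cell shift rises with hemoglobin saturation. I will fit both peaks, reference the frequencies as that calibration specifies, and convert each red cell shift to saturation using a curve obtained at a matching temperature. The relation is nonlinear, so I need the full curve. Then I will plot the differences from the co-oximeter readings to check bias and scatter.

Is there any reason that curve would mislead me? It would if these were spectra from ventilated pigs. Their red cell peak moves down as oxygenation rises, and it appears to go on falling after saturation, by roughly 2 ppm between 40% and 100% inspired oxygen. That job would need a pig calibration against arterial oxygen pressure.

But this loop held human blood, and every step lies in the range where saturation still varies. I am neither crossing species nor working on the plateau. I expect a peak that climbs as oxygen is added, and I will go ahead with the ordinary conversion.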